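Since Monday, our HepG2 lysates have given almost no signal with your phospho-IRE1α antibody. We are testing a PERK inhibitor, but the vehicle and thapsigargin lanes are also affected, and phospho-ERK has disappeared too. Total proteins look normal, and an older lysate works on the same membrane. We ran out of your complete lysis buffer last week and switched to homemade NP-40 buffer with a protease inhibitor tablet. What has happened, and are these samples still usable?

Your proteins were most likely dephosphorylated during or after lysis, because a standard protease inhibitor tablet contains no phosphatase inhibitors. That explains losing both phospho-signals while total proteins remain, and the older lysate shows that the antibody and detection are working.

The affected lysates are still usable for total proteins, including ATF4 and CHOP if your extraction recovers nuclear proteins. They cannot give reliable phosphorylation results, and adding inhibitors now will not restore the signal.

For your next preparation:

1. Return to the complete buffer, or add a phosphatase inhibitor cocktail just before use. Alternatively, use 10 mM sodium fluoride, 10 mM β-glycerophosphate and 1 mM activated sodium orthovanadate alongside the protease tablet.
2. Rinse the cells with ice-cold PBS, lyse on ice for 15 to 20 minutes, and clarify at 4°C. Promptly heat an aliquot in sample buffer and store the rest at −80°C.
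3. Before repeating the experiment, lyse matched thapsigargin-treated wells with and without phosphatase inhibitors, and run them beside the older lysate. Recovery with inhibitors confirms the cause.

If the signal remains weak, lyse directly in hot SDS sample buffer to inactivate phosphatases rapidly. Any unlysed, snap-frozen pellets from this week can be processed that way too, which may save you repeating those treatments.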